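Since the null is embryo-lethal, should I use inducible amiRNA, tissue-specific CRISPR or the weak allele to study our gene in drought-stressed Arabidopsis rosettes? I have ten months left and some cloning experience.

I'd start drought experiments with the weak allele now and build the inducible amiRNA alongside it. The allele gives you data within about three months, while the amiRNA lets plants develop normally before knockdown, separating drought responses from developmental defects. Tissue-specific CRISPR gives mosaics that take longer to validate, so I'd only choose it if your question concerns one cell type, such as guard cells.

Design two independent amiRNAs with WMD3 or P-SAMS and have them synthesised. For soil-grown rosettes, I'd use dexamethasone-inducible pOp6/LhGR, since estradiol is less convenient in soil. Sow plants for dipping today. Allow a month for cloning, two more to reach T1 seed, and another three for T2 seed. Screen about 20 T1 plants per construct by inducing a detached leaf and running qPCR, then keep two or three lines with at least 70% knockdown. Work with selected T2 plants from month six or seven, because waiting for T3 leaves little time for repeats.

Start with a spray of 10 to 20 µM dexamethasone in 0.01% Silwet L-77, three or four days before withholding water, and repeat every two or three days. Drenching would undo your drought. Include mock sprays and a dexamethasone-treated control line, each watered and droughted, and confirm that knockdown lasts to the end. Losing an essential gene may make even watered plants sick, so pilot the dose and test for an interaction between knockdown and drought.

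Use 12 to 15 plants per group, randomise the pots, and weigh them daily to hold the same soil water content. This matters especially for the weak allele, because smaller plants use less water and can look falsely tolerant. Measure rosette growth, relative water content and a marker such as RD29A.

Dip the weak allele with a genomic complementation construct in the same round. If the amiRNAs disappoint, the allele and its rescue can still carry the project.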